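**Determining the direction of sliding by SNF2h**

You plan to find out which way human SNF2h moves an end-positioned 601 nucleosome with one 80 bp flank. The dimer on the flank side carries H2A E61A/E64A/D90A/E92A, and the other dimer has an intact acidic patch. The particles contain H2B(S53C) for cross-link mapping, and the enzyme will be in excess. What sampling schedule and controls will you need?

Use the ordinary schedule. Centering can mislead when the only intact patch is on the side with flanking DNA, where limiting Drosophila ACF can take overnight to days to show movement beyond the centered intermediate. Here the flank side has the defective patch. Excess SNF2h moves this octamer directly off the near end, so there is no centered stage to wait out.

1. Map the starting material by cross-linking, because every later position is measured against it.
2. Start the reaction with ATP and collect your normal series of time points. Include early ones so that you can follow the order of positions.
3. Incubate a no-ATP sample for the same period, to confirm that any shift requires ATP.
4. Run nucleosomes with two intact patches alongside, to show that the enzyme is behaving normally.
5. Read each time point by cross-link mapping, since native-gel mobility alone cannot distinguish the two ends.
6. If the controls behave, assign direction from the displacement of the cross-links and finish without overnight samples.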